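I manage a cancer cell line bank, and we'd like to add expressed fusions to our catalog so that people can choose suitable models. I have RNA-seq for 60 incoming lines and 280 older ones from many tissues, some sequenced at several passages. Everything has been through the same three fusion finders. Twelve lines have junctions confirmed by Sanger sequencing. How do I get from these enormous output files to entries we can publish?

Your older lines can reveal recurring artifacts, as long as you remember which finder made each call. Lump them together and the least selective finder decides what looks common, which could cost a line its defining fusion.

Start by standardizing gene names across all 340 lines. Treat A–B and B–A as one pair, but carry along the direction, breakpoints and read support given by each finder.

Take forward pairs seen by two of the three in the same library, and check that choice against your twelve confirmed lines. Insisting on three would lose anything one finder happens to miss.

Now score recurrence by that same standard. Count an older line once if any one of its libraries has two votes, then divide by 280. Votes from different passages must not be added together. Alongside this, tabulate how often each finder reports the pair.

Try removing pairs above 10% on the two-vote score. First make sure that no real driver approaches that share, as it might if you hold many Ewing sarcoma lines. For pairs common in just one finder, set its vote aside and judge the remaining evidence. Check the sources of other high scores too, since two finders can have the same weakness.

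Next, discard probable read-throughs between genes on one strand within 200 kb, and pairs for which no finder has four reads. Let known pathogenic pairs skip the filters on two votes, and put those with one vote on a review sheet. Intergenic breaks and internal tandem duplications need their own review, as your finders may not all see them.

These recurrence scores have little formal testing behind them, so rehearse with the confirmed lines and dilutions of their RNA, leaving each out of the background. Then switch off the known-pair exemption and log which step loses each fusion. That tells you how an undescribed one would fare.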